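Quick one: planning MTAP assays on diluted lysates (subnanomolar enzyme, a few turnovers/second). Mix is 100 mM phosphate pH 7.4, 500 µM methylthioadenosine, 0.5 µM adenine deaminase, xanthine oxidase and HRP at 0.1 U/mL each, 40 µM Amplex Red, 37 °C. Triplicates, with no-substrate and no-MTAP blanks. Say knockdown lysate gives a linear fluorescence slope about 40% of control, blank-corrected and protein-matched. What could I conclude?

The main question with a coupled assay is whether the slope follows your enzyme or one of the downstream steps. Here MTAP releases adenine, the deaminase converts it to hypoxanthine, and xanthine oxidase makes up to two peroxides on the way to urate, which HRP uses to generate resorufin. If any of those steps were limiting, the control rate would be capped and you would underestimate the knockdown.

The amounts make that very unlikely. Even 1 nM MTAP at three turnovers per second gives only about 0.2 µM adenine per minute. Xanthine oxidase and HRP at 0.1 U/mL each have a nominal capacity of roughly 100 µM per minute, a margin of several hundredfold that leaves room for different unit definitions and subsaturating intermediates. The deaminase is in at least 500-fold molar excess over MTAP. After any short lag, the chain should keep pace, which fits your linear trace.

Methylthioadenosine at 500 µM and phosphate at 100 mM are saturating and will barely be depleted, and 40 µM Amplex Red is ample for an initial rate at this flux. Continuous removal of adenine also prevents product inhibition. Your no-substrate blank accounts for background from the lysate, while the no-MTAP blank covers reagent oxidation and any adenine in the substrate. With equal protein in the same mix, the fluorescence yield per adenine should be essentially the same for both lysates and cancel in the ratio.

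You can conclude that the knockdown lysate has about 40% of the control's MTAP activity per unit protein, a reduction of roughly 60%, with your triplicates giving the precision of that measurement. At saturating substrate, this is most simply read as about 40% as much active enzyme.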